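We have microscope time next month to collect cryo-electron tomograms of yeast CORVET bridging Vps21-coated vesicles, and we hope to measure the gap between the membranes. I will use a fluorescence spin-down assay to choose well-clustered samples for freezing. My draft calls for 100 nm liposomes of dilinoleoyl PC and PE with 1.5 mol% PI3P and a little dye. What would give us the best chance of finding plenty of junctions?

Change the liposomes, because yours will probably yield few junctions even with healthy protein. Efficient CORVET tethering takes about 10 mol% PI3P, and even that fails in PC/PE alone. Use the whole vacuole-mimic background with PC reduced to compensate. In mol%, combine dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2) with long-chain PI3P (10), soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). This is a lightly tested working recipe, so confirm clustering against buffer-only and Rab-free samples before freezing grids.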